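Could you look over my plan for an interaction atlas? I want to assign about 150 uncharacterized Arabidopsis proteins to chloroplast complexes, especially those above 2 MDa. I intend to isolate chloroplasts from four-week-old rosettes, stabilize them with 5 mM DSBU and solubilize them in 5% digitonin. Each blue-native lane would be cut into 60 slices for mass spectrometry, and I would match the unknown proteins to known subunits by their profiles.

Change both the dose and the detergent, or you can expect an apparently empty lane. The more DSBU chloroplasts receive before extraction, the less protein digitonin recovers. That loss is absent when the cross-linker goes into an already solubilized sample. Dodecyl maltoside is a poor rescue, since even at 1 mM DSBU its signal drops off above 2 MDa.

Treat the chloroplasts with 1 mM DSBU for 2 hours at room temperature. Extract for 20 minutes at the same temperature in 1% (w/v) SDS, despite its reputation for breaking up complexes. A workable starting gel has large pores, 0.1% SDS in the cathode buffer and no Coomassie.

Expect more protein and identified cross-links at 2–9 MDa than mild detergents provide. The evidence for that advantage is slim, so include a digitonin lane in your pilot. SDS lanes stain faintly, so look in the spectra for co-migrating known subunits and for linked peptides near the top.

Build the atlas from the SDS profiles, and list every mass as apparent, because ordinary complexes may run slowly under these conditions.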